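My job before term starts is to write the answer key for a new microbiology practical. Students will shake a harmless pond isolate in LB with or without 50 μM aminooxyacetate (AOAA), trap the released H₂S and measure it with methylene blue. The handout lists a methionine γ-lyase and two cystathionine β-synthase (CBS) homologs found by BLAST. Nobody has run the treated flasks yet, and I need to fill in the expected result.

A hurried key would say that AOAA inhibits CBS and so the blue fades, and it could have the direction backwards. Bacterial CBS hits frequently turn out to be CysK and CysM, which join sulfide to O-acetylserine. They need pyridoxal phosphate just as CBS does, making them plausible AOAA targets. If removal slows while the γ-lyase continues making sulfide, students will get a deeper blue. I shouldn't write "no change" either, since this sink can matter in LB and at this dose.

First I'll look up each homolog's annotated reaction. If they are cysteine synthases, my provisional answer is that H₂S rises. A true sulfide-producing CBS could give a fall.

Next I'll pilot treated and untreated flasks, keep absorbances within the standard curve and divide sulfide by cell density. I'll titrate AOAA too, because more could inhibit the γ-lyase.

The evidence covers a single species and doesn't show CysK inhibition directly. Before stating the mechanism firmly, I'd want a cysK deletion that raises H₂S, responds little to AOAA and returns to normal on complementation.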